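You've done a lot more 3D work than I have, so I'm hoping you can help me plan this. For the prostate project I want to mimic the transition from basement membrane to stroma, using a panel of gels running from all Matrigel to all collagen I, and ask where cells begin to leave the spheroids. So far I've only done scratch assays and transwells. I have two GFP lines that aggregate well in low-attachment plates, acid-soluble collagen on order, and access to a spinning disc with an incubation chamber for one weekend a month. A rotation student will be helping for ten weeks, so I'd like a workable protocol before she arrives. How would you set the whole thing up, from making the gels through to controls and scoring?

I'd embed preformed spheroids in five gels, score invasion from daily snapshots, and save the spinning disc for filming the ratios where behaviour changes. Mix neutralised 2 mg/mL collagen with Matrigel at 0, 25, 50, 75 and 100% collagen by volume, using one lot of each. Since both components change together, add collagen-only gels at 0.5, 1 and 1.5 mg/mL to separate more collagen from less Matrigel.

Mixing dilutes both networks and can leave fibres poorly connected, so blends with half or more Matrigel may be softer than either pure gel, which could itself alter invasion. Measure each gel's stiffness in triplicate if you can borrow a rheometer, and check fibres by reflectance on a point-scanning confocal. If invasion changes where stiffness dips, use a stronger stock to hold final collagen constant while varying Matrigel, then measure again.

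Seed 1,000 cells per round-bottom low-attachment well two or three days ahead. On ice, combine collagen with 10x medium and water, bring it to pH 7.2 to 7.4 with NaOH, then add Matrigel thawed overnight on ice. Set a 30 µL base of each mix in a glass-bottom 96-well plate so spheroids can't reach the glass, then add one spheroid in 60 µL of the same mix. Allow 45 to 60 minutes at 37°C before adding 100 µL of warm medium. Keep time on ice consistent, as it affects fibre structure.

Use six spheroids per condition in three independent experiments. Include an invasive positive control such as HT1080, and compare 10 to 25 µM GM6001 with DMSO to test metalloproteinase dependence.

Image at 0, 24, 48 and 72 hours on any fluorescence microscope. Make the fraction of spheroids with detached cells your main score, then record detached cell number, strand number and distance invaded, since area alone confuses growth with invasion. Score blind and treat each experiment as one replicate. On the spinning disc, take 10x stacks every 20 minutes for 48 hours.

Before the student arrives, pilot both lines in the two extremes and the midpoint. If neither invades pure collagen, extend to five days or add prostate fibroblasts. She can then spend two weeks learning, six on repeats and two on analysis. Book the microscope weekends now, and have her transfer spheroids with wide-bore tips in under 5 µL, because carried-over medium weakens the surrounding gel.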